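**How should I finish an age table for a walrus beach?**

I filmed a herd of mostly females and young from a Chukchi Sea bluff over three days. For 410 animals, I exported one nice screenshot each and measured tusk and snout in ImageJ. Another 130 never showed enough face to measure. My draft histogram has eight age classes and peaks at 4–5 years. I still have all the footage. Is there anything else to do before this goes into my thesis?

**Best answer:** Reopen the footage, because part of that peak may belong to older animals. A nice screenshot often hides a tusk angled out of the image plane, and you measure only its true length times the cosine of that angle. A frontal ratio of 0.68 becomes about 0.64 at just 20 degrees, moving a female from 6–9 years to 4–5.

Start by checking that animals were chosen randomly from the whole beach. Dependent young concentrate along the waterline, especially from the second day onward.

Then comes the important work. Scrub through roughly 40 seconds on each side of every selection frame, however good the screenshot seems. Measure where the tusk is closest to a right angle with your viewing direction. Perhaps a third of fine assignments could change, against only a few percent of broad ones. Those figures are weakly supported, so never apply them as corrections.

Use body size for calves and yearlings. Otherwise, divide tusk length by the appropriate snout dimension and use these lower limits for females.

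| Age in years | Frontal view, width | Side view, depth |
|---|---|---|
| 2 | 0.10 | 0.09 |
| 3 | 0.27 | 0.36 |
| 4–5 | 0.45 | 0.66 |
| 6–9 | 0.65 | 1.05 |
| 10–15 | 0.94 | 1.59 |
| Over 15 | 1.27 | 2.13 |

Bring back your other 130 animals, judging them as 0–2, 3–5 or 6+ wherever possible. The youngest are hardest to classify finely, so exclusion undercounts them.

For a random subset, pair the first acceptable score with the best-frame score. Within each original class, give the share that changed and the mean signed change, bootstrapping animals for an interval. Pool classes that shift readily.

Wherever only a screenshot is usable, favor the three broad groups and say that 3–5-year-olds are probably overcounted relative to adults. Finally, acknowledge that ratios at 4–5 and 6–9 years naturally overlap by about half, whatever frame you choose.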